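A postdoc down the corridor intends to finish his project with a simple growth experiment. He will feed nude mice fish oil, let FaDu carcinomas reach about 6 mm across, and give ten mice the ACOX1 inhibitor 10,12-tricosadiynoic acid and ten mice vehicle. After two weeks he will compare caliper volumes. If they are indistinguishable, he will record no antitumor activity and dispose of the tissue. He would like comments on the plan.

A caliper reading includes everything inside a tumor, whether living cancer, dead tissue or fluid. In exactly his system, established FaDu tumors in nude mice on fish oil, this inhibitor reduces the non-necrotic cancer cells in sections with no detectable effect on size. Retained fluid and debris are one possible explanation, while noisy calipers combined with sectioning and scoring artifacts are another. Either way, his plan would throw out the material in which the difference shows.

He should keep measuring size and also fix all twenty tumors in 4% paraformaldehyde. From paraffin blocks, he should cut 5 µm sections, retrieve antigens in hot 10 mM citrate at pH 6.0, and stain for pan-keratin, which marks the carcinoma cells, along with a nuclear dye. With treatment labels hidden, he should count non-necrotic, keratin-positive cells over each full section and compare the arms.

He also needs to note tears, and cut fresh sections if damage lines up with the apparent response. I would approve the experiment once these counts are written in as an endpoint beside volume.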